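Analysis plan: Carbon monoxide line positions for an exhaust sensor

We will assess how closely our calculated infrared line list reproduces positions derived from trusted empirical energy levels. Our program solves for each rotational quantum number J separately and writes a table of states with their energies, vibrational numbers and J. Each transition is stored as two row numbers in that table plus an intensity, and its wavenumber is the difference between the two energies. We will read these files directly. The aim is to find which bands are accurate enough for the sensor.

We will join directly on quantum numbers. That choice needs a prior label audit when lines come from a compiled database in which upper J is inferred from a separately stored P/Q/R letter, because the letter can be wrong while the position is right. Here, a transition's upper J and upper energy come from the same row of the original calculation. No stored branch letter intervenes, and the list is its own parent, so rematching lines by lower state, wavenumber and intensity would only pair them with themselves.

The analysis will proceed as follows.

1. We will select the same isotopologue in both sources and express all energies in cm⁻¹ above the lowest level. Empirical levels with incomplete assignments will be set aside.
2. For each transition, we will read the upper and lower vibrational numbers and J values from the states table. Any branch letters needed for display will be generated from J′ − J″.
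3. We will join both states to the empirical levels on vibrational number and J, confirming that each key occurs only once in the empirical table. No wavenumber window will be applied, since large discrepancies are part of what we want to measure.
4. We will compute each reference position as E′ − E″ from the empirical levels and subtract it from the calculated position. Transitions lacking either empirical level will be reported separately as unmatched.
5. We will plot absolute residuals against wavenumber on a logarithmic scale, distinguishing strong from weak lines. We will also plot signed residuals against J within each band, to separate band-origin offsets from rotational trends.
6. For each band, we will report the number of matched lines and the mean, root-mean-square and largest residuals, and compare these with the sensor's tolerance.

Residuals beyond the empirical uncertainties will be read as errors in the calculated energies. Bands within tolerance will be accepted, and the others will take empirical positions wherever these are available.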